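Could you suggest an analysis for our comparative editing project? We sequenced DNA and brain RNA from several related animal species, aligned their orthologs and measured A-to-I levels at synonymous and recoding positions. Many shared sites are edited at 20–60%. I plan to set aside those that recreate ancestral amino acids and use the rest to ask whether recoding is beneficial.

Keep them all, since beneficial editing also needs G to be tolerated. Infer ancestral editing from two other species, excluding the descendant being tested. Multiply the strong (above 10%) synonymous count by the recoding-to-synonymous ratio at weak (below 5%) sites. That caps the strong recoding sites preferring A. If editability is useless, the remainder prefer G. Multiply these classes by the background nonsynonymous and synonymous A-to-G rates, respectively, and add. Significantly fewer observed substitutions support adaptation collectively. Findings conflict between labs, so separately vary your species set and ancestral editing rule.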